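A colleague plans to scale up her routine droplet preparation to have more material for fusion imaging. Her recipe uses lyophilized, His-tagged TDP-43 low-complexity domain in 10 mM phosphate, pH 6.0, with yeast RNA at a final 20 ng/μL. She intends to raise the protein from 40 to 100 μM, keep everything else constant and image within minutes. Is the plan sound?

Without RNA, this increase would be a mistake. The domain alone, dissolved from powder in this buffer, goes from fusing droplets at 40 μM to tiny, nonfusing ones at 100 μM, which is why one normally examines a more dilute sample before adding protein. Her recipe, however, already includes 20 ng/μL yeast RNA, and with it 100 μM gives fusing droplets within minutes. She is also already studying a protein–RNA system, so nothing new is introduced. She should go ahead at 100 μM and image on her usual schedule.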